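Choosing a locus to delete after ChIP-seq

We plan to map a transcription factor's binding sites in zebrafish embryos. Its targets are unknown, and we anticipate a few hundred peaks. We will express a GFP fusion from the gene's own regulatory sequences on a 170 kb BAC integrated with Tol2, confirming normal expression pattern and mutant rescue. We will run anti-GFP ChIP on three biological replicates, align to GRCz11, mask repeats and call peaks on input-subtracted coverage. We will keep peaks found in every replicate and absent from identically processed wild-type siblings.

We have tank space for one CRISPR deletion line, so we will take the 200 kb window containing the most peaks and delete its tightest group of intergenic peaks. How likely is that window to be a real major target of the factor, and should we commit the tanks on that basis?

Your 200 kb window is almost the same size as your 170 kb BAC, and that worries me. Reads from the zebrafish DNA in the transgene will align to the factor's native locus in GRCz11, wherever Tol2 actually put it. That stretch will therefore have extra coverage in both ChIP and input.

Tol2 usually inserts single copies, so I wouldn't expect the huge amplification of a concatemer. Still, one insertion gives you three copies instead of two, and a line can carry several insertions. Subtracting matched input removes the average extra background, but whatever difference remains still scales with copy number. A weak site with 15 ChIP reads and 10 input reads scores 5, while at twice the dosage it scores 10 with no change in occupancy. The noise grows too. Weak sites and sticky open chromatin could thus cross your threshold all along the BAC. With only a few hundred peaks spread over roughly 7,000 windows, a handful of extra calls could win.

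Your filters would let these through. Every replicate carries the BAC, so the bias reproduces. Wild-type siblings deal with antibody cross-reactivity, but they lack both the extra DNA and the fusion protein, so these peaks would look specific. Masking removes most trouble from collapsed repeats, but leaves the BAC's unique sequence untouched. Rescue and normal expression argue against a badly behaved fusion, without saying anything about read counts.

I think there is a substantial risk that your top window will be the factor's own locus, and with multiple insertions I would expect it. It would look like autoregulation, which might even be real, but its rank would be unreliable and you couldn't tell which copy supplied the reads. A winner elsewhere is much more likely to reflect real binding, although peak count is only a modest guide to regulatory importance.

So don't commit the tanks under the current rule. Exclude the BAC's genomic interval from the ranking, and score the remaining peaks by fold enrichment over input from the same transgenic embryos. Then use your one line on the best remaining cluster, as a test of whether it regulates anything.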